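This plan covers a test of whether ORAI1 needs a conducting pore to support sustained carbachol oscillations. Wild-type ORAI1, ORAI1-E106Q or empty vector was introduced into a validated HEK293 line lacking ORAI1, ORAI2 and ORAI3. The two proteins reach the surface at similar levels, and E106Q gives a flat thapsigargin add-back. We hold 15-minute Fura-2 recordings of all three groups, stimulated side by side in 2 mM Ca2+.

We will compare the groups directly and treat E106Q as nonconducting. A flat add-back can overstate inhibition when a mutant shares the cell with native ORAI subunits, which may pass enough undetected Ca2+ to maintain spiking. Our host line has no native subunits, and its vector group already shows the carbachol response without ORAI entry. No additional control is needed.

Using coverslips as replicates, we will compare response classes and spike frequency. Rescue by wild-type protein, with E106Q resembling vector, will be read as a requirement for conduction.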